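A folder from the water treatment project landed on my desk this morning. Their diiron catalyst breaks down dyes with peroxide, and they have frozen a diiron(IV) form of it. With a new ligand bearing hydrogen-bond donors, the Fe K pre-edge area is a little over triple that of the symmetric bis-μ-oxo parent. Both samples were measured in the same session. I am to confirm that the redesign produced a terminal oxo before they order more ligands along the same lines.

I can see two ways for this ligand to triple the area. It might open the core, or it might tug the bridges off center and leave them intact. Either creates short, uneven Fe–O bonds that mix 4p into 3d. Calculations allow about a fourfold gain from the second route alone, so the folder establishes only a markedly noncentrosymmetric environment for at least one iron.

I will start with three families of models: even closed, skewed closed, and open. I will keep the whole ligand and nearby solvent, and try different hydrogen bonds and terminal protonation states, because these change the intensity. My rules of thumb come from scant enzyme modeling, and I do not know how often skewed cores occur. These models must supply the ranges for this ligand and spin state.

The decision rests mainly on two new measurements. One is EXAFS for the metal separation. I expect something like 2.8–3.0 Å if both bridges survive, and at least about 3.2 Å if the core opens.

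The other is Mössbauer, since skewing strong enough to explain the peak should make the irons quite different. For each model, I will generate a spectrum from both predicted isomer shifts, each uncertain by around 0.1 mm/s. I will take the quadrupole splitting from experiment, as theory handles it less well. A lone sharp doublet would tell against skewing. A pair could belong to either a skewed or an open core, so I would need the distance to interpret it.

Then I will return to the pre-edge. From the computed oscillator strengths f and energies E, I get the area as kΣf and the centroid as Σ(fE)/Σf. Known complexes processed the same way will fix k and the energy offset. I will compare band shape too, and give areas a margin of 10% or more.

I will confirm opening only if an open model alone fits all of this. The ligand order should wait.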